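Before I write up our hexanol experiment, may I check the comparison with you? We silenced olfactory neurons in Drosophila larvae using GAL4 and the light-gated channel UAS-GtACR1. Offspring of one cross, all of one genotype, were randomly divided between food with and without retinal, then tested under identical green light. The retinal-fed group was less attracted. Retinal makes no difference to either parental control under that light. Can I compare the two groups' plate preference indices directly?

Yes, you can. A direct comparison becomes misleading when silenced and control larvae come from different effector strains, as with active and inactive UAS-TNT, because the active strain may reduce attraction on its own. Your groups share one genotype, so a strain difference cannot explain the gap, and you have already accounted for retinal.

Keep your concentration. Treat plates as replicates, compare the groups with a two-sample test, and report the difference with its confidence interval. A clear reduction supports a requirement for these neurons in full attraction at that hexanol dose.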